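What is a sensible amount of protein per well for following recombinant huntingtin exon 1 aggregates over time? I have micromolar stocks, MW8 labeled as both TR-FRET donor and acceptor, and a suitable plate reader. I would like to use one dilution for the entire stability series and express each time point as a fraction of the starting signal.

The usual instinct is to dilute to low nanomolar levels to avoid antigen excess, but here that will probably leave you measuring blanks. This assay detects aggregates only above roughly 40 nM monomer equivalents and covers about two log units. The pair achieves picomolar sensitivity in washed electrochemiluminescence, a different format.

Begin near 500 nM final, diluting in buffer with albumin and Tween-20. For each well, multiply 1 ng MW8-terbium and 10 ng MW8-d2 by the well volume divided by 6 µl. Incubate for an hour at room temperature, then read at 665 and 615 nm.

These limits are not widely established, so first run twofold dilutions from a few micromolar to about 20 nM. Find the concentration that gives the blank mean plus three standard deviations, and work high in the proportional region above it. Suspect antigen excess if diluting raises the signal. Your starting concentration times the smallest fraction you need should remain several times the limit. Finally, confirm specificity with uncleaved fusion protein and cleaved Q16.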